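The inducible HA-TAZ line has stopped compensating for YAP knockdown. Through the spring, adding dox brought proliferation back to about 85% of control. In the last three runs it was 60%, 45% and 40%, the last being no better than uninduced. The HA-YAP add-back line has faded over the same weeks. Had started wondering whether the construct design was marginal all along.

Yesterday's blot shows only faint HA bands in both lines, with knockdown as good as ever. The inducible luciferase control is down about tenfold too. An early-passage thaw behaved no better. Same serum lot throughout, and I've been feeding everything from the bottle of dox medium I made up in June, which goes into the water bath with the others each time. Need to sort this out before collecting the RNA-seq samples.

My best bet is that the dox in the June bottle has degraded with age and repeated warming. Luciferase is down too, so this is an induction problem, and the early thaw argues against silencing. Constructs that rescued to 85% don't need redesigning.

I'll make fresh doxycycline from powder at 1 mg/ml in water, filter it, and freeze single-use aliquots at −20 °C in the dark. From now on it goes into medium just before feeding, replaced every 48 hours.

The quickest check is the luciferase line with no dox, June medium, June medium plus fresh dox, and new medium plus fresh dox, read at 24 hours. If both fresh dox conditions recover, that settles it. If only the new medium works, something else in the old bottle has deteriorated. If neither does, I'll try another dox lot, then check rtTA expression.

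Alongside, I'll titrate both add-back lines from 10 to 1,000 ng/ml and blot for HA and total YAP/TAZ, with a spring lysate if any remains. RNA-seq can wait for one proliferation run back near 85%, with CTGF and CYR61 restored by qPCR. Then I'll collect every replicate using one dox batch, including a dox-treated control without the add-back.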